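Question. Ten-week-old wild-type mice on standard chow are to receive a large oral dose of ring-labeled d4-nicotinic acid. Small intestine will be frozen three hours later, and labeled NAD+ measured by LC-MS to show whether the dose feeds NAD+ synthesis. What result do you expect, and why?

Model answer. The measurement needs the product both to form and to retain a tag, and such added conditions can conceal activity. Bacterial colonies, for example, can make abundant capsule yet look barely slimy, probably because sliminess also requires shedding it.

For concealment here, much of the synthesis would have to discard the ring. That happens in NAD synthetase knockouts, probably because BST1 exchanges the labeled base of nicotinic acid riboside for endogenous nicotinamide. These mice, however, are wild type. Their Preiss–Handler pathway is intact and keeps the ring, so label captures the main response.

Measure labeled NAD+ as planned, correcting for natural abundance. Expect a clear signal, mainly M+3, because redox cycling removes one of the four deuteriums.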